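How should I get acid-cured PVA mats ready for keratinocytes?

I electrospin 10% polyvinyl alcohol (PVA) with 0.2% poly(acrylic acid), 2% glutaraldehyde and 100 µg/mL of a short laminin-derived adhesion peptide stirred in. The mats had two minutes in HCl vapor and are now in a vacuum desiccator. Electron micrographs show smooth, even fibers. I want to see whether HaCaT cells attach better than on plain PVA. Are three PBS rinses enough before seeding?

Hold off on the PBS. Put the dry mats straight into 1 M NaOH for 12 hours at room temperature, wearing gloves and goggles because it is corrosive. Curing stabilizes the fibers but leaves the peptide free. If water, buffer or medium comes first, peptide leaches out, and you can end up with a perfect-looking mat that holds cells no better than plain PVA. Adding extra peptide won't rescue it, whereas base first retains it without separate coupling.

Afterward, wash with medium until the pH stays at that of fresh medium. Mount the mats, give them 12 hours of UV, soak them in medium for 6 hours at 37 °C, and seed.

Treat your peptide-free controls with NaOH too, since alkali itself can change adhesion. A few hours after seeding, shake at 50 rpm for 10 minutes and count attached and floating cells. Without shaking, most cells cling even to plain PVA.

The mechanism is unknown and retention over weeks is unproven, so follow a fluorescent peptide if you plan long cultures.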